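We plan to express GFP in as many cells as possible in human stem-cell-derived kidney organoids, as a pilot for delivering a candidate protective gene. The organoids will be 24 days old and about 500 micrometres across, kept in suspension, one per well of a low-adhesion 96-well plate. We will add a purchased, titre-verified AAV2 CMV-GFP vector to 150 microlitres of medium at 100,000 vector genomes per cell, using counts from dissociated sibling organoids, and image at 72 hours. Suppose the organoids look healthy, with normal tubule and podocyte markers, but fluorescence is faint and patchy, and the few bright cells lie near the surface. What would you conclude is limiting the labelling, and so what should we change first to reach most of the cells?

Bright cells near the surface suggest poor penetration, which is plausible because AAV2 binds heparan sulfate and could be trapped in the outer matrix. But if access were the only limit, you would expect a well-labelled shell around a dark core. Your outer cells are bathed in vector, and even among those, few are bright. Cutting or injecting the organoids might therefore just expose more cells that transduce poorly.

Too little vector seems less likely, given the verified titre and 100,000 genomes per counted cell, concentrated mostly on the outer layers. Healthy morphology and normal markers argue against toxicity or failed differentiation. Light scattering could hide signal deep within 500 micrometres of tissue, but cannot explain a patchy surface.

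Could expression be the problem? The bright cells show that the cassette works, although CMV activity may differ between cell types. If the genome is single-stranded, 72 hours may also be early. Neither possibility is excluded, but at this dose I would expect permissive, exposed cells to show widespread GFP by then.

That leaves inefficient entry or intracellular processing of AAV2 as my leading explanation, with penetration a possible second barrier. Both depend on the capsid, so adding more of the same vector is unlikely to get you far.

I would change the capsid first, comparing AAV2 with a small panel such as AAV-DJ, AAV-LK03 and AAV6, keeping the cassette and dose fixed. Read out at day seven as well as 72 hours to catch slow expression, and score sections by depth and cell type so that optics cannot mislead you. I am moderately confident that another capsid will label substantially more cells, but less sure that it alone will reach most of the core.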